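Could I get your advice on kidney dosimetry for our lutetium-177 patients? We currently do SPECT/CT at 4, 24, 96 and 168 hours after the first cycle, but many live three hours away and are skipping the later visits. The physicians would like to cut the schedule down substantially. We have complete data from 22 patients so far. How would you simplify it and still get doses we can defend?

I'd move to a single SPECT/CT per cycle, validated against your 22 complete datasets. With suitable timing, kidney doses usually fall within about 10% of the full schedule. For DOTATATE, scan at 72 to 96 hours. For PSMA ligands, which clear faster from the kidneys, aim for about 48 hours.

1. Fit your existing curves to get reference doses and the spread of effective half-lives, keeping different agents separate. Check that these patients resemble those who missed visits, especially in renal function.

2. Recalculate each dose from one scan. The Hänscheid method estimates time-integrated activity as measured activity multiplied by twice the scan time, divided by ln 2. It works well between about 0.75 and 2.5 effective half-lives. Also try scaling a population curve, leaving out the patient being tested.

3. Compare 24 hours alone, 96 hours alone and the pair. Set acceptance limits beforehand, such as bias below 5% and 90% of patients within 15%, and report Bland-Altman limits and the worst underestimate. Testing 48 hours requires interpolation, so confirm it prospectively in a few patients.

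4. Keep at least two scans, at 24 and 96 to 168 hours, for patients with impaired renal function, obstruction, very high tumor burden, retreatment or a projected dose near your limit.

5. Write the method, uncertainty and exceptions into your procedure, keeping calibration, reconstruction and segmentation unchanged.

If the physicians will accept two scans in cycle one, 24 and 96 hours is the stronger option. It gives you an individual half-life to reuse with one 24-hour scan in later cycles, provided renal function stays stable.

For patients who cannot return, scan at 24 hours before they travel home and use the population curve, reporting the wider uncertainty. A hotel night may be the cheapest way to secure that scan. Avoid relying on 4 hours alone, since it says almost nothing about clearance.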